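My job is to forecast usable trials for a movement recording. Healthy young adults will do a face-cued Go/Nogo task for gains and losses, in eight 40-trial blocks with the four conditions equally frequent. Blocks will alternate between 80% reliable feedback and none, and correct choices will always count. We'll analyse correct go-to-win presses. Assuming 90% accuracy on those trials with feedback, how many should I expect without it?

I'd be carrying a rate from a setting where people see their results into one where they don't. That can fail, since unseen consequences may sap perceived control or prompt restraint. In this very design, measured Pavlovian bias can swell by about 40% without feedback, even with overall accuracy rising.

For that to spoil my forecast, the change must reach the trials I'm counting. Going through the four conditions, go-to-avoid worsens, nogo-to-avoid improves, nogo-to-win improves slightly, and go-to-win barely moves. The missing presses belong mainly to loss cues. We're using only go-to-win, with the population, cues and incentives for which that pattern is described.

I can carry the rate over as usual. Four blocks contain 40 go-to-win trials, so I'll forecast about 36 correct presses per person without feedback.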